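Read hastily, some reaching experiments suggest that unconscious learning improves the second time people meet a rotated cursor. The test trials ask them to stop aiming deliberately, but some aiming probably persists and inflates the score.

Geneticists can be similarly misled. Damaging the start of a gene may leave a trickle of protein, probably made from further along, so a healthy mutant doesn't prove the protein dispensable. Both fields risk treating "turned down" as "gone".

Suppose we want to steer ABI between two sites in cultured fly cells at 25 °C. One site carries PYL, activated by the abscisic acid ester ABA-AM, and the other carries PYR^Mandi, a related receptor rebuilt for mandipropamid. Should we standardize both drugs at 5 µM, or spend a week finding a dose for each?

A high standard dose trusts a rebuilt part to ignore its original trigger, just when any remnant of sensitivity would count most. Like the instruction or the gene edit, the rebuilding may be incomplete, sending ABI to both sites when we report one.

Spend the week. In mammalian cells, 5 µM ABA-AM weakly activates PYR^Mandi even alongside PYL, probably through surviving affinity, although mandipropamid doesn't detectably activate PYL. Around 200 nM, the leak falls below 10%. Fly cells need their own check, so try each drug on each receptor at 5 µM, lower any that crosses over, and keep a dose that recruits adequately with little ABI at the other site.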